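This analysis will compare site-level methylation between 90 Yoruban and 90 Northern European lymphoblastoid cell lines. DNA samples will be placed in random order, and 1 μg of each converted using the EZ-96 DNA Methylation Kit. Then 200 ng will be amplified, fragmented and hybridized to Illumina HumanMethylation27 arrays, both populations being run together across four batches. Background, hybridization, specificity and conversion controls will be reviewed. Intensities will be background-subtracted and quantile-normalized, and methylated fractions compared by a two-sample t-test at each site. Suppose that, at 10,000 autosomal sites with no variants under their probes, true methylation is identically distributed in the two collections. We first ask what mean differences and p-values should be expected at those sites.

The array reports relative signal from probes matching the methylated and unmethylated versions of each converted sequence. A population difference could therefore come from methylation itself, from sequence variants affecting the probe, or from processing. At your 10,000 sites you have excluded the first two, so the question is whether anything technical tracks ancestry.

Batch and well position can shift readings, but to bias this comparison they must line up with population. With random placement and both groups in all four batches, only chance imbalance remains. As a rough illustration, a batch offset of 0.03 with a ten-percentage-point imbalance moves the group difference by 0.003, comparable to ordinary sampling error. Such effects mostly add noise and some correlation among sites.

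Quantile normalization could also push differences onto null sites if the populations had substantially different overall intensity distributions. That would take a widespread, lopsided shift. In the same cell type, with modest differences at a minority of probes, any spillover should be small.

You should expect mean differences scattered around zero and approximately uniform p-values. The standard error at each site will be about 0.15 times its between-line standard deviation, or about 0.0075 for a standard deviation of 0.05. Roughly 500 sites should fall below p = 0.05, 100 below 0.01 and 10 below 0.001, with usually none surviving Bonferroni correction. Correlation among sites will make those counts vary more than they would for independent tests.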